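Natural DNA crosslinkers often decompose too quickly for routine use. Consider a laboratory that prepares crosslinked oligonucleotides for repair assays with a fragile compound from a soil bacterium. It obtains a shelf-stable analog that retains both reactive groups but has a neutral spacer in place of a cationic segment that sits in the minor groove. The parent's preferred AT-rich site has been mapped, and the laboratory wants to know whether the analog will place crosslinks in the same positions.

One might expect the analog to favor the same site, only less sharply. Its preference can instead reverse. A cationic hydrogen-bond donor is attracted to the electronegative AT-rich minor groove and clashes with guanine amino groups. Removing it both weakens native binding and admits sites that were excluded. These changes need not stop at equality, since the remaining scaffold has preferences of its own. A fully reactive analog may therefore barely touch the native site.

Begin by listing what the lost group contributed at each kind of site. If it both attracted and excluded, take reversal seriously and proceed as follows.

1. Prepare matched duplexes containing one candidate site each, because overlapping sites inflate yield. Introduce single and double GC substitutions at central, reacting and flanking positions. Two substitutions may abolish a reaction that tolerates one.
2. Treat the entire panel with each compound, matching pH and buffer where possible. If the parent cannot be isolated, use producing bacteria alongside an isogenic nonproducer.
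3. On denaturing gels, divide crosslinked intensity by the sum of crosslinked and uncrosslinked intensities. Use an exposure that leaves each compound's best substrate below saturation. Rank sites within each compound, since effective doses differ.
4. Locate the reacting bases by heat depurination, piperidine cleavage and fragment analysis. Include samples without a crosslink band, which may carry adducts on one strand.
5. Compare the intact crosslinked duplex's added mass with the expected value, remembering that isomers are indistinguishable by mass.

Accept the substitute only if rankings and reaction sites agree, including at sites the parent rejects. Evidence for reversal is narrow, and pH or the analog's chemical form may contribute. The mechanism also explains tolerance of GC better than preference for it, so the panel must decide each case.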